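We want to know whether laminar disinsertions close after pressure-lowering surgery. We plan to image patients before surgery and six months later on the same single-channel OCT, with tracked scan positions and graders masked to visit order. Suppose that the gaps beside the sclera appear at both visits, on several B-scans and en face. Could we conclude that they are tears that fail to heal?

Best answer: Most reviewers would ask about grader expectation, but your masking covers that.

The difficulty is that every observation passes through the same detection step, so a fault there would be faithfully repeated. A network trained on artificial dye mixtures can likewise pass tests on more artificial mixtures and still misjudge real ones, probably because training and testing share an unrealistic assumption.

Your instrument sees only one polarization component. Birefringent sclera can alter the light enough to make intact tissue look like a disinsertion, across slices and en face. The sclera is still there after surgery, so the band may be too, and you would count an unhealed tear where nothing was torn. Most gaps are probably real, but the evidence is too thin to supply a correction.

Acquire both visits with polarization-diversity detection and balanced reference powers. Identify each gap in |E1 + E2|², and count it only if it remains, unshadowed, in the same slice of the polarization-independent image, |E1|² + |E2|². Otherwise, name your device and report persistent suspected defects, with birefringence artifact not excluded.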